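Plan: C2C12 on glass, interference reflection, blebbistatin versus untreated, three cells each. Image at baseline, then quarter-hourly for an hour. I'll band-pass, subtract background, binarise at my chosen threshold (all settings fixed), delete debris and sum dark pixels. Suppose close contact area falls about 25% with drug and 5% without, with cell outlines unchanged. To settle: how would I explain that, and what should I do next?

The likeliest explanation is that blebbistatin inhibits myosin II, lowering the tension that maintains focal adhesions, so close contacts shrink while the cells stay spread. The next step is to repeat this in independent cultures with an adhesion marker.

Dark regions in interference reflection mark membrane lying close to the glass. Mature adhesions disassemble over minutes to tens of minutes once tension falls, which fits the hour of imaging. Unchanged outlines argue against retraction, and the untreated 5% gives a rough measure of drift and ordinary remodelling, leaving about 20 percentage points associated with the drug.

Could my choice of threshold have produced that gap? A different cutoff would count different grey pixels and shift the exact percentages. However, each cell is compared with its own baseline, and the same settings apply to every frame in both groups. For the cutoff alone to create the gap, treated images would need to drift in brightness differently for some reason unrelated to contact, and filtering and background subtraction remove most broad shifts. I'll keep the threshold and report it with the result.

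Three cells per group make this preliminary, so I'll image roughly ten per condition in each of at least three cultures, with matched DMSO controls. I'll then stain for paxillin or vinculin, expecting fewer large, elongated adhesions where dark patches faded, and wash the drug out of parallel dishes to see whether contacts recover.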